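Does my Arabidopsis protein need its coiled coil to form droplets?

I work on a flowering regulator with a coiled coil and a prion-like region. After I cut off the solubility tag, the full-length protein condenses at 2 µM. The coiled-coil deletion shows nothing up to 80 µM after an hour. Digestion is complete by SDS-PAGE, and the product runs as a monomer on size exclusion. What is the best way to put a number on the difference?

Most people would divide 80 by 2 and report a shift of more than fortyfold. Your images cannot support that. Weakly interacting prion-like proteins can look clear for 10–12 hours after the tag is gone and then form droplets, so the deletion's threshold could be below 80 µM. The monomer peak doesn't settle it, because protein can stay monodisperse for most of that delay. For now, write "no droplets at one hour; threshold undetermined."

If your wells have stayed sealed, reimage them tomorrow. Otherwise, repeat the experiment as follows.

1. Concentrate the deletion with its tag still on, and extend its series to at least 300 µM if it will tolerate that.
2. Add protease to both series and seal the chambers straight away, since overnight evaporation would raise the concentrations. Keep the temperature steady and check cleavage in separate aliquots.
3. Wait at least 12 hours, then image both proteins at the same time after protease addition. This is the step that matters most. Earlier pictures are useful for kinetics, but the slower protein sets the comparison time.
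4. Look again at about 24 hours. If the lowest concentration with droplets has dropped, keep going. Make sure the late objects are round droplets, because fibrils and aggregates don't count.
5. Give each threshold as the interval between the highest clear well and the lowest well with droplets, along with the time, temperature and buffer. Call it apparent unless you demonstrate equilibrium, for instance with a supernatant concentration that is stable and independent of total protein.

Slow nucleation is the likely explanation for such delays, though it is an inference. The 12-hour figure also has a narrow basis, and your plant protein could be faster or slower. Your repeat images will tell you whether you have waited long enough.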